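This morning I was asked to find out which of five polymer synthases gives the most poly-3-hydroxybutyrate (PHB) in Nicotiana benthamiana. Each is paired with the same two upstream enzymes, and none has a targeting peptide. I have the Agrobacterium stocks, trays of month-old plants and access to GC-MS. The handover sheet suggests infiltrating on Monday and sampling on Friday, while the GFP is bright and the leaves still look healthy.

Friday is my main concern. Without targeting peptides these enzymes stay in the cytosol, where PHB collects slowly. Bright GFP would tell me that delivery worked, yet I could still get five flat traces. PHB can hurt plants, but healthy leaves are no use to me if they contain nothing measurable. I need thirteen days and two rounds of cultures.

On Monday, day 0, I'll bring the pathway and P19 strains to OD600 0.5, combine them equally and infiltrate mature leaves, outlining each patch. I want about ten biological replicates per synthase, plus controls lacking the pathway.

Saturday is day 5, so somebody has to come in. Every outlined patch, controls included, gets the same mixture again from fresh cultures. On day 13, I'll score damage, then weigh and freeze roughly 100 mg per sample.

The ground tissue gets one methanol wash and two ethanol washes, an hour each at 55°C. Next come four hours at 100°C in 0.5 mL chloroform, 1.7 mL ethanol and 0.2 mL hydrochloric acid, with methyl 3-hydroxyvalerate as internal standard. I'll add 4 mL of 0.9 M sodium chloride, silylate an aliquot of the bottom layer and follow m/z 189 for the PHB derivative and 203 for the standard. Pure PHB will calibrate that ratio.

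I won't rank anything until our usual synthase, my reference, clears both the controls and the quantification limit. Nor will I discard a candidate over an empty day 13 blot, because the enzymes may be gone while their product remains. The winner might simply be the most stable enzyme, so I shouldn't call it the fastest.

Could I skip Saturday or finish sooner? I don't know, as the schedule isn't optimized and the second dose hasn't been separated from the extra time. Spare plants could answer that, but the main comparison keeps both.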